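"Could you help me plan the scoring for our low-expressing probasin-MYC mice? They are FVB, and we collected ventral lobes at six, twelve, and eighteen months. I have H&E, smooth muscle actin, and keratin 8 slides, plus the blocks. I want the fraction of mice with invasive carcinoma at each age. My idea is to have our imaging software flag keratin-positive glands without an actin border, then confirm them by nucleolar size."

Go back to the blocks for a keratin 5 or p63 stain before you count. Your software would flag many cribriform lesions that have not invaded, because their muscle often all but disappears while basal cells linger. Keratin 8 cannot resolve this, since both prostatic intraepithelial neoplasia (PIN) and carcinoma express it.

1. Prepare the basal stain next to matching H&E and actin sections. Trust a negative only when benign glands on that slide are positive.

2. Treat the software's flags as places to look. Examine each border at high power for thin basal cells, and cut another level whenever you find none.

3. Count a lesion as unequivocal carcinoma only if it both infiltrates stroma or fat and is wholly devoid of basal cells.

4. Classify the remainder by architecture. Ordinary PIN keeps polarity, open lumens, and most of its basal layer. Cribriform PIN is multilayered, loses polarity, and spans the lumen, but has some basal cells and stays out of stroma. Little buds pushing into stroma through actin-free stretches are apparent microinvasion, and you should log their basal status.

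5. Drop the nucleolar filter. The earliest invasive cells bud from cribriform glands and have less nuclear atypia than PIN, so you would discard the very foci you want.

6. Give two fractions at each age, one for apparent microinvasion and one for unequivocal carcinoma. They may differ widely. Until the new stains arrive, describe any count as suspected invasion.

7. Compare your findings with the expected course. Microinvasion appears at roughly twelve months in this line, so widespread carcinoma at six months should prompt a check of the basal staining.

This scheme rests on descriptive pathology, with no established error rate or size threshold. Score a small subset with the basal slides hidden and again with them visible to learn your own overcall rate, and finalize the rules before reading the full cohort.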